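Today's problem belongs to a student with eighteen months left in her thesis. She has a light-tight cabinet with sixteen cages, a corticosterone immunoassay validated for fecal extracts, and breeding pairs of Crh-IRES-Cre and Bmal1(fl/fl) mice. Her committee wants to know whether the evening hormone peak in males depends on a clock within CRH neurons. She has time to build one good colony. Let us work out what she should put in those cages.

Many of you would choose heterozygous Cre mice, and she would spend her thesis measuring normal rhythms. With this driver, one copy fails to clear BMAL1 from paraventricular CRH neurons, even when both Bmal1 alleles are floxed. She needs two copies.

Follow the pedigree with me. Her first cross, between the lines, gives Crh(Cre/+); Bmal1(fl/+). Mating those to Bmal1(fl/fl) gives one quarter Crh(Cre/+); Bmal1(fl/fl). Mating these together gives one quarter Crh(Cre/Cre) knockouts, one half single-copy controls and one quarter Cre-negative controls, all floxed. She must genotype for wild-type Crh as well as the knock-in, or the first two classes will look identical.

Her committee will object that two insertions might cause trouble by themselves. She answers with another group, Crh(Cre/Cre); Bmal1(+/+), bred from the parental line. Should those mice prove abnormal, or the insertion disable its host gene, she needs another strategy.

I should tell you that the support here is narrow and that labs do not all agree. So she checks her first litters, as you should. She injects colchicine intraventricularly, perfuses 24 hours later, and stains for CRH and BMAL1 at both Cre dosages. She wants knockout CRH neurons present in normal numbers but empty of BMAL1, with their neighbors and the suprachiasmatic nucleus still stained.

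Now she fills the cabinet. The mice get a week to settle and a day of darkness, followed by three more dark days of four-hour collections. Darkness matters because light cycles can drive these cells even without a clock.

Calling subjective dusk circadian time 12, she computes each mouse's daily amplitude as mean corticosterone at 10–18 divided by that at 22–6. A Rayleigh test tells her whether peaks cluster, which an average cannot. She merges control groups only if they retain BMAL1 and cycle alike. Lower, scattered knockout peaks would implicate the CRH cell clock, although locating the effect in the paraventricular nucleus would require manipulating it locally.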